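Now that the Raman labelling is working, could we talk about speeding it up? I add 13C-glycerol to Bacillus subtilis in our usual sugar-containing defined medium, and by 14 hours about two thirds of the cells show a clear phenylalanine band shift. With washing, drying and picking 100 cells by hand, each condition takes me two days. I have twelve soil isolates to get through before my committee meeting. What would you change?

I would run the isolates in parallel and cut the hand picking, since the 14 hours can pass overnight. Label four to six at a time, wash them together and spot them onto one aluminium-coated slide or your usual substrate. Dried spots can wait in a desiccator, and spotting three dilutions saves hunting for separated cells.

Use particle finding or queued stage positions if your software allows. Otherwise, measure 30 to 50 cells per sample. At two thirds labelled, 50 cells gives a 95% interval of about 13 percentage points either way, against 9 for 100, so the time is better spent on replicate cultures.

The slow, partial labelling probably reflects the sugar repressing glycerol use and diluting the label. Try one B. subtilis pilot with usual, quarter-strength and no sugar, sampled at 4, 8 and 14 hours. Keep the present medium if your question is glycerol use alongside sugar. If you only need general activity, 30 to 40% heavy water usually gives a clear carbon-deuterium band within a few hours.

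Before the full run, check each isolate's growth and take an unlabelled spectrum, because carotenoids can obscure the phenylalanine band and spores add a strong neighbouring peak. For the committee, aim for all twelve screened once and the most interesting three replicated.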